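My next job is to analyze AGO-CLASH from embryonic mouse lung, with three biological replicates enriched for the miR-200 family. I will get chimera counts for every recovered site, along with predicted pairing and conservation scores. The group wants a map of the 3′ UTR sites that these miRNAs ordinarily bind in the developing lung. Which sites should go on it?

I remember a warning about counts in data like these. When the aim is to find degradation triggers, counts from embryonic mouse tissue do badly at picking out which conserved, well-paired sites will work in fibroblasts. Labs differ on that, so in a trigger search I would check where known triggers ranked and hold on to scarce, well-paired candidates.

But this map is of ordinary binding. A chimera forms when a miRNA is ligated to an RNA held in the same Argonaute complex, so recovering a site repeatedly is evidence of exactly what the group wants to know. I am making no claim about what happens to the miRNA afterward.

Demanding extensive 3′ pairing would damage the map, since many real targets rely mainly on the seed.

I will collapse PCR duplicates, normalize for library depth, merge overlapping chimeras into sites and keep the 3′ UTR sites that recur across replicates. Pairing and conservation will go in as annotations, and I will order the sites by their reproducible counts.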